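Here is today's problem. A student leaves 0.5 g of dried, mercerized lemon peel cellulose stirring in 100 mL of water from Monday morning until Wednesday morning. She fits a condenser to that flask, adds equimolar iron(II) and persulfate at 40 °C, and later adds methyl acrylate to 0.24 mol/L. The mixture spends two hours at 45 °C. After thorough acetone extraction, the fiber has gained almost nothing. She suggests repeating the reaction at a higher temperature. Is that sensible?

A snap diagnosis of closed pores would send her after the wrong fault. That trouble arises when dried cellulose is reacted before it has had time to swell again, and a day in water is the usual remedy. But look at her calendar. The fiber had two days in water and was reacted in the same flask. It has already had its chance to swell.

So take the ordinary reading, as she did. Her reaction was too cool, and at that temperature you can expect very little grafting in two hours. She should keep the preparation as it is and hold the mixture at 55–65 °C for two hours after adding monomer, in the hood, measuring the temperature of the liquid itself. With this initiator and a condenser, she can go on working in air.

Then she washes with water, extracts with acetone in a Soxhlet for 72 hours, dries and weighs. She subtracts the starting dry mass, divides by that starting mass, and multiplies by 100. If the answer is still small on repeating, persulfate dose and reaction time come next.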